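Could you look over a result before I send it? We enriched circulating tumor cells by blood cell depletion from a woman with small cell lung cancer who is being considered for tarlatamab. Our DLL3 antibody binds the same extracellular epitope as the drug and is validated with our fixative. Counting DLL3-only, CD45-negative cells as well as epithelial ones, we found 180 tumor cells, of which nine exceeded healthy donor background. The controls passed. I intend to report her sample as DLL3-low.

Counts like these arise when most captured tumor cells carry too little of the antibody's epitope to rise above background. What that means for treatment depends on where the epitope lies. With an antibody to the cytoplasmic tail, altered splicing may erase the signal while leaving tarlatamab's site intact. Your antibody shares the drug's epitope, so that mismatch is absent, and you need neither a second domain stain nor tail sequencing.

Go ahead with your report. Divide positive cells by all tumor cells, which gives 9/180, or 5%. That is well below the provisional 25% cutoff, although the cutoff has limited support and needs validating for your antibody, so give the counts too.

I would write, "The sample is DLL3-low, with the tarlatamab-binding epitope detected on 5% of circulating tumor cells." Add the usual limits, namely that expression below detection and at unsampled tumor sites remains possible. Her oncologist should weigh this as an unfavorable finding alongside the clinical picture, without ruling out treatment on one stain.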